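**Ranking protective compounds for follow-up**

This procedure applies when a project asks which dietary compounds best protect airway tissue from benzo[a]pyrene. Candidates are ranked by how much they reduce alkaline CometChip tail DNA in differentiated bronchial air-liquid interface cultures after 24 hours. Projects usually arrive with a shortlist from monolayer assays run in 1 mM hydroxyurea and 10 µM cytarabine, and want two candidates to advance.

1. Begin with basal hydroxyurea at 0.25 mM and cytarabine at 2.5 µM. Monolayer concentrations damage differentiated controls, shrinking the response on which rankings depend.
2. Check 0–1 mM hydroxyurea, keeping that 100:1 ratio, against vehicle and 0.57 µg/cm² apical benzo[a]pyrene. The starting pair has limited validation.
3. Choose a noncytotoxic pair giving clear damage, with controls no higher than 20–30% tail DNA. Protection is measurable only against a clear response.
4. Rank candidates under those conditions after subtracting matched controls, so background does not distort percent protection.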